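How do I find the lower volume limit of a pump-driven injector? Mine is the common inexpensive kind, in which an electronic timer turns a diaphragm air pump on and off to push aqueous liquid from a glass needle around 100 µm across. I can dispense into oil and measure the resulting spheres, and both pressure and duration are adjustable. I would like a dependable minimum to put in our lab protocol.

The telling detail is that your timer switches the motor itself, so every shot must build pressure from scratch. Nothing comes out until that pressure beats the capillary resistance of the meniscus. Strong drive probably gets there at a consistent moment. Turning it down, though intuitive, means you need longer pulses to avoid misfires, and the minimum ends up about twice as large.

So go to full pressure and 10 ms, with no restrictor fitted. Image several spheres alongside a scale and take V = πd³/6 for each. Hold the pressure and step the time down by 1–2 ms, repeating until you see failures or much greater variation. The shortest setting before that point goes in your protocol, once a fresh set of drops confirms it. Back the pressure off if you get jetting.

Expect something like 25 nL, give or take 15%, although that figure is not well established across instruments. Record the needle, fluid and pressure, because changing any of them calls for another calibration.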